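What survives a step that everyone does by habit? I've been reading that heat-treated serum leaves less of the signalling protein Wnt3a bound to its carrier, probably because the carrier suffers. Large Wnt assemblies persist and seem active, so the change is easily missed.

Likewise, heating a pepsin digest of milk lactoferrin to stop the enzyme can remove much of its antibacterial power. Its best-known peptide withstands heat, but other ingredients possibly don't. In both, one robust component gives false comfort about the rest.

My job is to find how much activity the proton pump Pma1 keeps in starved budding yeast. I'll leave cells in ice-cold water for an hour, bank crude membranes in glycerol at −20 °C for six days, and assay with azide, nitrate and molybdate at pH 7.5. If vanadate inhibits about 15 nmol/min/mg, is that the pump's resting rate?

I'd be describing living cells from material that has had a temperature treatment, and such treatments sort activities by toughness. My freezer replaces their heat, Pma1 is the delicate ingredient, and the other ATPases are the reassuring survivors. I could lose the true resting rate and publish theirs.

The sizes are facts I have to look up. Starvation removes about 80% of Pma1 activity, and frozen storage about half, even with glycerol. Together they can leave none detectable. All 15 units could be oligomycin-sensitive background, which my three inhibitors don't eliminate.

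So I'll assay starved and unstarved membranes on the day I make them. Parallel wells will get no inhibitor, 400 µM vanadate or 40 µM oligomycin, and I'll count as Pma1 only the vanadate-sensitive rate left after subtracting the oligomycin-sensitive rate.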